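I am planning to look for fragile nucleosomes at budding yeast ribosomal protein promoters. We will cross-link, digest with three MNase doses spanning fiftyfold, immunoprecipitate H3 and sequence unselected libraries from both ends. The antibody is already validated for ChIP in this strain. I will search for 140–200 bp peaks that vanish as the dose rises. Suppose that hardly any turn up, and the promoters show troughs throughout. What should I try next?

Most people would blame the antibody, but yours is validated, so I would look elsewhere.

You are asking an unusual object to meet a standard drawn from ordinary ones. The mistakes of such a test fall on one class, which then seems not to exist. In drug-pocket prediction, a score cutoff taken from soluble proteins rejects many real receptor pockets, probably in part because other sites soak up the limited simulated probes. Ranking within each structure helps recover them.

Your standard is the length of an intact nucleosome. Even light digestion cuts fragile particles internally, so they are gone from that window before your series begins, and you would call occupied promoters depleted. Widening it won't help, since short fragments may be only a few percent of the library and intact nucleosomes swamp them.

Go back to the same reads and split each digest at about 140 bp, just below the mononucleosome peak. Override any software default that drops short pairs. Normalize each size class in each digest to its own total, as counts per million. Now look in the lightest digest's short-fragment track for peaks inside your troughs. Keep those with at least five fragments that either overlap no ordinary nucleosome or have fourfold more short than full-length signal. Call them fragile only if that signal falls steeply across the heavier doses.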